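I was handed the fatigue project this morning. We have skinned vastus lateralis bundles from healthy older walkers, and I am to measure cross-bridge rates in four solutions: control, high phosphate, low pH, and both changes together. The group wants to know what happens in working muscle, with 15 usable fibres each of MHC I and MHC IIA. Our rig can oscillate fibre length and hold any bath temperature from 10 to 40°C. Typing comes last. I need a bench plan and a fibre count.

My instinct is to run cool, since fast fibres supposedly fall apart when warm. But phosphate with acidosis can shift IIA kinetics in opposite directions at 25°C and 37°C. The fragility also appears protocol-dependent. With fixed ends, a cool first contraction and tiny movements, I should lose only about 5% of either type at 37°C. I will therefore work as follows.

1. I will fix both ends with dye-marked glutaraldehyde, 1–2 mm apart, and attach fresh T-clips over the fixed regions.
2. My solutions will contain 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol.
3. I will set sarcomeres to 2.65 µm, activate maximally at 15°C, relax, and reset their length.
4. I will warm the relaxed fibre to 37°C over 1–2 minutes, rezero force, and pass through low-EGTA pre-activating solution.
5. I will record plateau tension in the four solutions in random order, then repeat that order without relaxing, oscillating by 0.05% of length at 3–200 Hz for about 40 seconds each.
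6. I will fit Y(ω) = A(iω/α)^k − Biω/(2πb + iω) + Ciω/(2πc + iω) to the complex modulus, with angular frequency ω and α = 1/s. A and k describe structural viscoelasticity, B and C are cross-bridge magnitudes, and 2πb and 2πc give force-production and detachment rates.
7. I will compare tension before and after every sweep, rejecting fibres with drops over 10% or poor fits.

My count depends mostly on finding slow fibres, probably about 35% of the total. I need 15/(0.95 × 0.35), or 46 fibres, and will schedule 49 to cover 12% exclusions, with spares for mounting breakages.

These allowances come from one experienced laboratory, and I cannot tell which precaution is dispensable, so I will keep them all. I will compare tension loss across types and solutions. If exclusions run well above 12%, I will examine my fixation and handling first.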